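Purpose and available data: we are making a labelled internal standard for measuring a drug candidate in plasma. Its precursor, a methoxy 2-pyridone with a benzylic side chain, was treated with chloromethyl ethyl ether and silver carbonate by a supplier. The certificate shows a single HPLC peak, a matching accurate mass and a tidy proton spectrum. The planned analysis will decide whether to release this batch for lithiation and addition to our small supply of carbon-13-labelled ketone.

A release based on that certificate could approve a pure sample of the wrong isomer. With chloromethyl ethyl ether, silver carbonate can alkylate exclusively at nitrogen, contrary to its reputation. Accurate mass is blind to this, and the methylene proton shifts can coincide.

The primary measurement will instead be the carbon shift of that acetal methylene. A value around 91 ppm supports the required O-ether. A value of 71–78 ppm, with HMBC correlations to both ring carbons bonded to nitrogen, means rejection.

A rejected batch will be remade from free pyridone using 2 equivalents of diisopropylethylamine and 3 of chloromethyl ethyl ether in dry DMF (0.3 M, room temperature, 3 hours), under carcinogen containment. Omitting silver and using a polar solvent should make the O-ether predominant. Since precedent is sparse, we will measure the crude ratio and reassign the product after chromatography.

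Final release requires an isolated adduct from a rehearsal with unlabelled ketone. Colour on adding LDA will not count, because the N-isomer's anion can look normal without adding.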